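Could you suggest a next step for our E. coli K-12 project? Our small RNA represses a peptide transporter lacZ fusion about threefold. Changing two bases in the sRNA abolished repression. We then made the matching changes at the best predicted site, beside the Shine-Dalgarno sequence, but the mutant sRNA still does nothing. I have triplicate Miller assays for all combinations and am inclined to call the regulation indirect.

This pattern can arise when the same sRNA bases pair at two places on one mRNA and repression needs both. Your sRNA mutation would break both duplexes, while your reporter repairs just one. Treat the result as inconclusive for now.

Scan the leader and early coding region against the 10–15 sRNA nucleotides around your mutation, masking the top hit and allowing wobble pairs. If another match appears, compensate each site alone and both together. Assay every reporter with empty vector and each sRNA. Reversed specificity in only the combined reporter means both sites contribute.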